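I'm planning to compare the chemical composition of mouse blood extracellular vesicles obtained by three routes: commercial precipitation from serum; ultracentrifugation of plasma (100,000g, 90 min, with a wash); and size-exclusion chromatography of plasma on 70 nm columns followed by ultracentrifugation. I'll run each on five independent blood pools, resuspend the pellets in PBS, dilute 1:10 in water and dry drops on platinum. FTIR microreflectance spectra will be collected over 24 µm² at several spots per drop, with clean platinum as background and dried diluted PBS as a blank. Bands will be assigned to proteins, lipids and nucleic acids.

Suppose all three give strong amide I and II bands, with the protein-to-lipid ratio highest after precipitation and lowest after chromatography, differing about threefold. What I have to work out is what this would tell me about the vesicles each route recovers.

Your spectra will report everything that dries onto the platinum, so the question is what each route leaves alongside the vesicles. Precipitation reagents are usually polymers such as PEG, which bring down immunoglobulins, lipoproteins and other serum proteins, with albumin trapped in the pellet. All of these give amide I and II bands. A threefold higher ratio requires about two thirds of the pellet's protein to be extra material, and since blood contains tens of milligrams of protein per millilitre and vesicles contribute a tiny fraction, that is easily exceeded. Washed ultracentrifugation leaves less, and chromatography removes most soluble protein but retains large, lipid-rich lipoproteins. Carryover alone therefore predicts your ranking.

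The polymer itself also stays in the pellet and is absent from your PBS blank. PEG absorbs strongly near 2880 cm⁻¹, within the lipid C–H region, and near 1100 cm⁻¹, over the nucleic acid phosphate and sugar bands. It would lower a ratio based on C–H stretching, so it cannot explain the high value, but it could mask a larger protein excess and masquerade as nucleic acid.

Clotting is another active step, because it releases platelet vesicles into serum. Your precipitation arm thus starts from a different population. I doubt this would shift the ratio threefold, but it prevents you from attributing any remaining difference to isolation alone.

The result would show that the preparations differ in bulk composition, most likely through co-isolated protein and lipoprotein. It would not show that the vesicles themselves differ, and the lowest ratio would not prove the highest purity. To get closer, split the same plasma across all three routes, run a reagent-only spectrum, and measure albumin, ApoB and ApoA-I alongside CD9 or CD81. Then see whether the ratios converge after a common density-gradient cleanup and wash, using the ester carbonyl near 1740 cm⁻¹ as a lipid measure that PEG largely spares.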